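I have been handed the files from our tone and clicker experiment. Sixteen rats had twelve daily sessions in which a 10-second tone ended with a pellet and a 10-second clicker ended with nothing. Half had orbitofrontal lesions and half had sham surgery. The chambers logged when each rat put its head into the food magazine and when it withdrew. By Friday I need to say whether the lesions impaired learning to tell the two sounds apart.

The usual approach is to compare time in the magazine between cues, but that underestimates learning in rats that do not sit and wait. Even with identical training, some discriminate through repeated brief visits and others by arriving sooner. The most revealing measure can change with practice, between cohorts and perhaps after surgery, so I could mistake a different habit for an impairment.

I will therefore take three numbers from each trial: entries, percentage of cue time inside, and 10 seconds minus first-entry latency. Trials with no activity get zeros. A rat already inside at onset needs a fixed rule, and mine will be a latency of zero.

Each rat gets its own three-column matrix, with a row for every trial of both sounds across all sessions. If discrimination appears late, early variation could dominate, so I would consider one later window for everyone.

Next I will z-score each column within the rat. Doing that by cue or by day would erase the differences I want. I will run principal component analysis on each matrix separately, without cue labels. Separate fits matter most, because they let the weights follow the individual. A trial's first component score, PC1, is the sum of each z-score times its loading, signed so that higher means more approach.

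I will average PC1 by rat, cue and session, then test group × cue and group × cue × session in a mixed ANOVA. All three raw measures get analyzed and reported too, and only they can show overall response levels. A lesion effect confined to raw measures suggests changed style, while one that persists in PC1 better supports impairment.

This scoring has barely been tested with lesions, and its false-positive rate is unknown. Before Friday I will inspect every rat's loadings and check that PC1 follows its clearest raw curve. Nobody gets labeled a nonlearner unless all measures agree.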